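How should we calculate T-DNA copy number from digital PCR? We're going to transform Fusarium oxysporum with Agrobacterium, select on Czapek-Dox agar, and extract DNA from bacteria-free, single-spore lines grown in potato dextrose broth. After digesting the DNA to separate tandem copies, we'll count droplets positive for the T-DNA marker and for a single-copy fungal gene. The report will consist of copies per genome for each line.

Mutants selected this way can have nutritional defects, which matters when interpreting their traits. Here only DNA copies are counted, and a nutritional requirement does not change that count, so the standard calculation applies.

Molecules enter droplets at random. With a mean of λ per droplet, the negative fraction is exp(−λ), so a positive fraction q gives λ = −ln(1 − q). Each haploid genome supplies one reference copy, making copy number the ratio of the two means. Report ln(1 − q_marker) / ln(1 − q_reference) for each line.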